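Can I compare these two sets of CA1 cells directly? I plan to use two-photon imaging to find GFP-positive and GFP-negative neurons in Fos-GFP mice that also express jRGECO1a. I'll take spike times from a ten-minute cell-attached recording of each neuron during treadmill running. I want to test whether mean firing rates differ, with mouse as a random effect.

Yes. Comparing these groups needs extra care when firing is inferred from calcium signals, since Fos-marked CA1 cells in Cal-590-loaded slices give smaller peaks for the same spikes. Your spike times come from an electrode, so fluorescence per spike never enters the calculation.

Apply your normal recording quality criteria to both groups, divide each cell's spike count during running by its running time, and fit the mixed model you proposed. Report the difference in firing rate with its confidence interval.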